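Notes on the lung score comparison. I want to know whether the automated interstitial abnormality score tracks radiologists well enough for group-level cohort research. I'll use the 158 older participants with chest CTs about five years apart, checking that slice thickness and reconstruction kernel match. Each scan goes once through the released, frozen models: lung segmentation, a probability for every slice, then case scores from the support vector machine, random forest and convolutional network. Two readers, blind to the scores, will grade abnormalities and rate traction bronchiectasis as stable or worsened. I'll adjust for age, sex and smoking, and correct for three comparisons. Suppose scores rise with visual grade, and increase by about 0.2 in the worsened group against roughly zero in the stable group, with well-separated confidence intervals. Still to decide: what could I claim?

The abnormality first has to pass from lung to image, where shallow inspiration or dependent collapse can resemble interstitial disease. Matching thickness and kernel removes two major technical differences. For breathing to explain the 0.2 rise, follow-up scans would need to be systematically shallower in the worsened group alone. That is unlikely to be the main cause, because underinflation does not readily mimic the airway dilatation your readers are rating, and volume lost through fibrosis is part of real progression.

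Next, segmentation can leave dense subpleural tissue behind, and reducing slice probabilities to a case score discards location and can flatten differences at the severe end. These losses would mostly hide progression. Your supposed gradient and group separation would show that enough signal survives them.

Finally, the software could in principle score the same scan differently on different runs. However, frozen networks, fitted support vector machines and trained forests normally give fixed outputs, with any rounding differences orders of magnitude below 0.2. Such noise would not favour the group that blinded readers called worsened, either. One pass per scan is enough.

You could claim that the scores track radiologists' grades and respond to visually judged worsening of traction bronchiectasis over about five years, after adjustment for age, sex and smoking. That supports group-level research in similar older cohorts with matched CT protocols, for each model that passes your corrected comparison. Report the between-group difference in change with its confidence interval, treating 0.2 as score units rather than a fraction of lung affected or a threshold for individual progression.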